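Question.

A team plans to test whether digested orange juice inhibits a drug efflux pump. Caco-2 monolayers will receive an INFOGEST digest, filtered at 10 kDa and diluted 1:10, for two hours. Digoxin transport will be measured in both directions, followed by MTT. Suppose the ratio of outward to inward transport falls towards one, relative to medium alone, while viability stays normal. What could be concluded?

Model answer. The design reads a loss of function as specific inhibition, under a treatment whose general effects have not been established. Whenever a treatment injures the supporting cells, suppression can be overestimated. In sensory neurons, prolonged expression of a fragment intended to block axon initiation reduces survival, and dying cells swell the count of apparent failures.

An efflux ratio depends on a sealed monolayer as well as a working pump. Leakage adds flux in both directions and pushes the ratio towards one, so the juice could be called an inhibitor with the pump untouched.

Inhibition is therefore unproven. Removing intact enzymes at 10 kDa does not ensure a harmless digest: at 1:10, transepithelial resistance can plunge while MTT remains normal. This varies between laboratories and needs checking directly. The team should use 3 kDa filtrate at 1:10, with a water digest processed alongside, and measure resistance before and after exposure. Viability and the after-to-before resistance ratio must reach 80% of medium-only controls. A reduced efflux ratio with juice, but not water digest, would then support inhibition.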